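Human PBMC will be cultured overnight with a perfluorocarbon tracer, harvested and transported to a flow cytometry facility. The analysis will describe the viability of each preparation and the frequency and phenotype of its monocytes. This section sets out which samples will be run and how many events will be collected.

Monocyte recovery will be assessed separately, because this kind of labeling can shrink the measured CD11b+CD14+ fraction about tenfold while viability stays similar. Every donor will contribute labeled and unlabeled cultures, harvested and transported together. Live monocytes will be counted with beads, using CD45, CD11b, HLA-DR and CD33, so that the count does not hinge on CD14. We will provisionally expect 5–12% of the unlabeled CD11b+CD14+ frequency and collect live CD45+ singlets equal to target events ÷ (0.05 × unlabeled fraction). The main study will begin only after a pilot pair has been counted.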